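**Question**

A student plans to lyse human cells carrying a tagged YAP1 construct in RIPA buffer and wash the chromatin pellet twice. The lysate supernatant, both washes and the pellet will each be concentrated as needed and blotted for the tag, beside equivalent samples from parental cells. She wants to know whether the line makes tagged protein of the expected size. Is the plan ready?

**Model answer**

A loosely tethered protein is passing through an extraction, which can strip it from its natural site. This misleads when the released material is discarded, or when its new position is taken for its original one. YAP1 can leave chromatin in this way, although laboratories see differing losses for unknown reasons. A localization claim from ordinary fractionation should therefore be checked by immunofluorescence, and measuring binding through harsh washes calls for crosslinking intact cells with DSP.

This student, however, asks only whether the protein exists, and she examines every fraction. Any YAP1 that leaves the pellet turns up in another lane at the same molecular weight. Washout may well occur, but it cannot change her answer. She should proceed without crosslinking, and look in any fraction for a band of the predicted size that the parental cells lack.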